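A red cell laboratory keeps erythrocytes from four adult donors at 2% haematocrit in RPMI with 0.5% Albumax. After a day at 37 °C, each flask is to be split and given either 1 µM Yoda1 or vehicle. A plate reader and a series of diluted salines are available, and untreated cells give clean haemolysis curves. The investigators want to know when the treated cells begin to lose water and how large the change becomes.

The design follows from what makes a lysis curve move.

1. **Water follows solute.** At fixed external tonicity, cell water is roughly proportional to internal solute. PIEZO1 lets sodium in and potassium out, so the change in water scales approximately with sodium gained minus potassium lost. An even exchange removes none.

2. **Calcium tips the balance.** Incoming calcium opens Gardos channels, accelerating potassium loss. In saline with 2 mM calcium, 1 µM Yoda1 causes dehydration within 30 minutes. RPMI supplies just 0.42 mM, the likely reason that detection takes about 6 hours in RPMI/Albumax. That figure is empirical, and protein or other ingredients may contribute.

3. **The delay sets the schedule.** Stretching a saline protocol to two hours would miss the effect, since curves overlap for roughly 3 hours. Collect treated and donor-matched vehicle cells at 0.5, 3, 6 and 24 hours.

4. **Early overlap needs a control.** Inactive drug would look identical. Therefore, also apply the dose for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. A shift there ties the delay to the medium.

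5. **Dehydrated cells tolerate more dilution.** Add 10 µL of suspension to 250 µL of each hypotonic saline, wait 5 minutes, centrifuge, and read the supernatant at 415 nm. Fit absorbance against tonicity C as A = bottom + (top − bottom)/[1 + (C/C50)^h]. Water loss makes ΔC50 = C50(treated) − C50(vehicle) negative.

6. **Fragility also depends on membrane area.** Verify late shifts using (wet mass − dry mass)/dry mass of pellets, corrected for trapped medium, and check that potassium loss exceeds sodium gain.

Support for the six-hour onset is slim, and subtler changes may precede it. Use the first run to size the late shift and place intermediate samples.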